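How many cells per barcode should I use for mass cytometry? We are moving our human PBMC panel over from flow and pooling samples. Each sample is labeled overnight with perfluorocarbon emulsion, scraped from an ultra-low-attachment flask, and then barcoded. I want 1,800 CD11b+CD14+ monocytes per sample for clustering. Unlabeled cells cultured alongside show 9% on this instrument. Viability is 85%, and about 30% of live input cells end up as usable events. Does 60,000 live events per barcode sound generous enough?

I would aim for 400,000. Your figure allows a threefold margin, but overnight perfluorocarbon labeling can lower the measured monocyte share by a factor of ten or more, despite scraping and low-attachment plastic. The suspected causes are extra adherence and CD14 internalization. Neither is proven, but both would act before staining, so changing the detector would not help.

Here is how to size the run.

1. Keep 9% as the baseline, provided those cells were also harvested identically.
2. Predict the labeled frequency by multiplying by 0.06–0.12. That gives about 0.5–1.1%, so 60,000 events might hold only 320–650 monocytes.
3. Budget live events as target / (baseline × 0.05). For you, 1,800 / (0.09 × 0.05) is 400,000 per labeled barcode.
4. Convert to input cells. You need 400,000 / (0.85 × 0.30), or about 1.6 million per labeled sample. You probably cannot stop on each barcode's monocyte count, so check the debarcoded counts before discarding the remaining pool.
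5. Try both conditions on several donors first, with realistic shipping times. Swap 0.05 for a number slightly beneath the lowest ratio of labeled to unlabeled frequency. This matters because the starting range has a narrow evidence base.

Score monocyte recovery independently of viability, which can look perfectly normal. Count each harvest before pooling so that you can calculate absolute yields. Examine the flasks under a microscope and stain any cells freed by an additional cold EDTA rinse, since monocytes there indicate sticking. Put CD33 or CD64 with HLA-DR in the panel, since an intact population with weak CD14 indicates marker loss.

The rinse is a diagnostic and has not been validated as a fix. If cells stayed behind, your clusters may misrepresent the original monocytes however long you acquire. Also, don't extend this multiplier to lymphocytes, total CD11b+ cells or CD11b+CD16+ cells.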